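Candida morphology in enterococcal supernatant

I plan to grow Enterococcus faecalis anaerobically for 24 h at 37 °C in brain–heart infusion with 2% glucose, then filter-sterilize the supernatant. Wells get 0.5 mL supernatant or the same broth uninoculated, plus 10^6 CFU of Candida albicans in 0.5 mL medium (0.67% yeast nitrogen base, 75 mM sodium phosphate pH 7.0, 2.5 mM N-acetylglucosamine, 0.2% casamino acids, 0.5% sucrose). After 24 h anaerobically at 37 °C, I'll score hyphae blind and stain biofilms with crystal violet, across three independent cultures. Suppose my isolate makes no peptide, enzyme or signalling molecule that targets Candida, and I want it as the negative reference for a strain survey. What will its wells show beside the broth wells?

I first need to ask what else differs between spent and fresh broth. With 2% glucose, roughly 110 mM, E. faecalis will ferment until acid largely stops it, probably near pH 4.5. As a rough estimate, that leaves 60 to 100 mM lactic acid and lactate, all of which passes through the filter.

Can my assay medium absorb that? After mixing, I have 30 to 50 mM acid equivalents against 37.5 mM added phosphate, of which only about half is in the form that can accept a proton. The broth's own buffering helps, but I'd estimate a starting pH of 5 to 6, against about 7 in the controls. A few tenths of a unit might not matter, but this gap spans the range where Candida shifts from hyphal towards yeast growth. N-acetylglucosamine, 37 °C and low oxygen should preserve some filaments, though I wouldn't expect them to erase the difference. Candida may acidify the controls later, but germ tube formation and attachment happen in the first few hours.

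I also wonder about nutrient depletion. The fresh assay medium supplies nitrogen, vitamins and sugar, and some glucose should remain in the supernatant, so I'd rank that well below acidity.

So I expect the supernatant wells to show fewer hyphae, more yeast and probably weaker crystal violet staining than the broth wells, even with no Candida-targeting product. My negative reference would look inhibitory, and the survey could end up ranking acid production. I'd adjust every supernatant to the fresh broth's pH with NaOH, match volumes, refilter, and check the pH of the mixed wells at the start and end. I'd also include fresh broth with matched lactic acid, both acidic and neutralized. After neutralization, this isolate should look much closer to the controls and can serve as my reference.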